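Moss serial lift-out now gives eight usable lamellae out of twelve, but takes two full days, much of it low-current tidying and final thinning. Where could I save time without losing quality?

Your biggest saving is probably in tidying less and staying at higher currents for longer. Only the leading face, the attachment surfaces and the final lamella need a good finish, so stop polishing anything that later gets milled away.

Assuming a gallium beam at 30 kV, I would trim the block at 1 to 3 nA and section at about 1 nA. Thin at 1 nA down to 2 µm, 300 pA to 1 µm and 100 pA to about 400 nm, reserving 30 to 50 pA for the finish. Keep one smoothing pass on the leading face and the full platinum coat, since moss walls and starch curtain readily, and removing curtains costs more time than preventing them. Polishing through a bare section top can leave grooves even at low current, so give the attached sections about 20 seconds of GIS platinum from above, smooth the faces at 1 nA, then coat them. The benefit of this cap varies between labs, so check that the first face is smooth before polishing the rest.

Next, mill less material. Sections of 3 to 4 µm are usually enough, and narrowing the final window from 20 to 12 µm cuts its milling time by roughly 40 percent. Inspect all twelve before fine thinning, using SEM and chlorophyll fluorescence if available, and drop any that are cracked, loosely attached or mostly vacuole. If your four failures are recognisable by then, you save up to a third of the finishing work.

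If you have automated milling, let it take the sections to about 1 µm, overnight if your cooling allows. Then polish them by hand in one batch just before unloading, which also limits contamination. Without automation, saved positions and pattern templates still remove a lot of setup. About half a degree of overtilt helps clear the thick back edge without repeated passes, and stopping near 200 nm is sensible unless you need high resolution averaging.

On the next run, use the faster recipe on alternate sections and time each step. Compare thickness, curtaining and tilt series alignment, since yield alone says little with six per group. If quality slips, go back one current step for the last micron and keep the other savings.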